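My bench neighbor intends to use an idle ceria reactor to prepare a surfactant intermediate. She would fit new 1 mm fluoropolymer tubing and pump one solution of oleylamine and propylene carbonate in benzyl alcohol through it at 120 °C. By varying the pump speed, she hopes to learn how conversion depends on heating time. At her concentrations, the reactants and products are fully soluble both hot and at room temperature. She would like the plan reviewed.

Pumping one premixed stream is the usual way to run a heated coil, and its weakness is that solids formed along the way can plug the bore. That happens when cerium acetate in benzyl alcohol and oleylamine is converted to ceria nanoparticles. In that synthesis, the remedy is to feed water as well and allow it to boil.

Her plan shares the apparatus and two of the liquids, but everything she puts in or makes remains dissolved, including in the cooled outlet. There is no solid to lodge anywhere. Boiling water would only make the heating time hard to know, and heating time is the very quantity she wants to control.

The plan is sound as written. She can calculate each heating time as the heated volume divided by the flow rate, so that a 3 m section holding about 2.4 mL gives about 12 min at 0.2 mL/min. She should pump the single solution and collect a sample at each speed once the coil has flushed through.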